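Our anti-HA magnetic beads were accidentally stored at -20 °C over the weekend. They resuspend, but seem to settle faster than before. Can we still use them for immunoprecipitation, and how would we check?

They may well still work, but test them before committing a valuable sample. Freezing tends to aggregate magnetic beads, which explains the faster settling, and can damage the antibody or coating. The usual consequences are lower capacity, uneven pipetting and more background. If they were supplied in 50% glycerol, they probably never froze and should be fine.

Rotate the vial for 15 to 30 minutes, then wash an aliquot twice in TBS with 0.05% Tween-20, pipetting well. Avoid sonication, which can harm the antibody. Look at a diluted drop under the microscope, since large persistent clumps are a bad sign.

The deciding test is a small IP:

- Split a lysate containing a known HA-tagged protein between the suspect beads and an unfrozen batch, using about 500 µg of protein and 20 to 25 µl of slurry each.
- Include a lysate without HA-tagged protein for each batch to reveal nonspecific binding.
- Rotate for 1 to 2 hours at 4 °C, save the unbound fraction, wash three or four times and elute in SDS sample buffer.
- Blot equal proportions of input and unbound material alongside the eluates. Probe for HA and an abundant unrelated protein such as GAPDH. A rabbit anti-HA antibody avoids most interference from the chains of a mouse bead antibody.

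If you have no fresh beads, compare with an earlier IP of the same bait. Strong depletion from the unbound fraction and a clean negative control mean you can carry on. If recovery is modestly lower but clean, use 1.5 to 2 times as much slurry. Replace the beads if recovery is poor or background has risen, and use anti-HA antibody with protein A/G beads in the meantime.

For mass spectrometry or quantitative comparisons, I would buy a new vial anyway. Keep frozen and fresh beads out of the same comparison, and label the lid "4 °C, do not freeze".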